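Anyone filming spray droplets would assume that a droplet's width in flight shows how much liquid it holds, and would divide its spread on a leaf by that width. But pipetted droplets rich in surfactant can carry air bubbles. The divisor swells, and the score can fall even as more leaf is wetted.

The general difficulty is that one treatment has altered both the outcome and the yardstick, and their ratio cannot reveal what happened to either.

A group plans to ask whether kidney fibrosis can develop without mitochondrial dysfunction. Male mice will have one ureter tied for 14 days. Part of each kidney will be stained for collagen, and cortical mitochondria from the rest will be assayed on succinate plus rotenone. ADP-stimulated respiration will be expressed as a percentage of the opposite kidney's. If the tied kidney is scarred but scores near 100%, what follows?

This percentage also has a divisor within the treatment's reach. Tying the ureter corresponds to adding surfactant, the tied kidney's respiration to the spread, and the opposite kidney's respiration to the width in flight. That kidney must filter for two while receiving signals from its injured partner.

The droplets cannot tell us which way the divisor moves. In these mice it falls: at 14 days, succinate respiration on the untied side can be about half of normal. Two kidneys at half capacity would score 100%, and the group would announce fibrosis with intact mitochondria when both organs were impaired.

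All that follows is that no difference was detected between sides. To distinguish no effect from a bilateral one, the group needs concurrent sham-operated mice, kept for the same 14 days. It should assay all three kinds of kidney together at equal protein, report absolute rates, and call respiration preserved only if the confidence interval for tied against sham excludes a meaningful loss.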